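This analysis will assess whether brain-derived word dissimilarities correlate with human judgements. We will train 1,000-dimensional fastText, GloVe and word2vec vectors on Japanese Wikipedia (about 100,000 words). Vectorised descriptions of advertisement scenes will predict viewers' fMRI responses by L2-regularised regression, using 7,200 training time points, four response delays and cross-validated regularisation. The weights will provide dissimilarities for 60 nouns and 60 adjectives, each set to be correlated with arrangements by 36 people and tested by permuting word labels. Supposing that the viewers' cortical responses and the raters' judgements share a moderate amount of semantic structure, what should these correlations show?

I first wonder whether these methods suit this material. Word embeddings were developed largely on English, and rely on clear word boundaries and plenty of examples of each word. Japanese needs segmentation and consistent handling of inflections, but that is routine, and Wikipedia supplies ample examples of common words. Adjectives are somewhat harder, because opposites share contexts and encyclopaedic prose uses evaluative words sparingly. I would expect that to weaken their correlation without removing it.

Could the result depend on using 1,000 dimensions? That is more than the customary few hundred, but broad semantic structure lies mainly in the leading directions and is fairly stable across sizes. Four delays give 4,000 predictors for 7,200 autocorrelated time points, which would be troublesome without regularisation. Cross-validated ridge regression shrinks the poorly supported directions. To lose the correlation, I think I would need vectors so small that they discarded basic distinctions, so any reasonable size should change the coefficient only modestly.

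I also notice that the brain-derived patterns are linear transformations of vectors that already resemble human judgements. Some correlation would therefore survive even with uninformative weights, and label permutation does not separate that inherited part. This limits how much of the coefficient I could credit to cortex, which would take a comparison with raw vectors and time-shifted fits. It does not threaten the predicted direction, since shared structure is assumed here and the regression should retain it.

I expect positive, moderate correlations that are significant by permutation for both nouns and adjectives, with all three embeddings. My rough estimate is 0.3 to 0.6, with nouns probably higher and with smaller, less predictable differences among fastText, GloVe and word2vec. I would report that as agreement between the modelled representations and human judgements.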